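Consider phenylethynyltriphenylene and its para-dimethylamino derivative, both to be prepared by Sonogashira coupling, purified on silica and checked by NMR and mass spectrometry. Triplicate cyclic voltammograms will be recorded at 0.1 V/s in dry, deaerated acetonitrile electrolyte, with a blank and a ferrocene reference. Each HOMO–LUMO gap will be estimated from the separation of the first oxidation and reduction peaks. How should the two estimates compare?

Let's sketch the frontier orbitals. In the parent, both are spread over the triphenylene, alkyne and phenyl system, so we have an aromatic hydrocarbon that is hard to oxidise and hard to reduce. When we add a para-dimethylamino group, its lone pair creates a much higher HOMO, concentrated on the aminophenylethynyl end. The LUMO stays mainly on the triphenylene and alkyne and rises only slightly. Oxidation should therefore become much easier, while reduction becomes only a little harder.

We can put rough numbers on that. Against ferrocene, we might expect the parent to oxidise around +1.1 to +1.3 V and the amine around +0.4 to +0.5 V, as dialkylanilines generally do. Both should reduce somewhere near −2.4 to −2.6 V.

Could peak potentials mislead us? They include solvation and kinetic effects, and either radical cation may react quickly enough to give an irreversible, displaced wave. But such displacements are typically around a tenth of a volt, perhaps two, and to reverse our ranking they would have to differ between the compounds by over half a volt. That is unlikely for related molecules under identical conditions. They limit the accuracy of the absolute gaps without threatening the order.

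We might also ask whether those reductions fit within the solvent window. They are quite negative, but dry, deaerated acetonitrile with a usual tetraalkylammonium electrolyte and a glassy carbon electrode reaches them, and our blank will show where the background begins.

So we expect the dimethylamino derivative to have the clearly smaller estimated gap, roughly 3.0 eV against roughly 3.6 eV for the parent. Nearly all of the difference should come from its less positive first oxidation, with the first reduction changing little.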